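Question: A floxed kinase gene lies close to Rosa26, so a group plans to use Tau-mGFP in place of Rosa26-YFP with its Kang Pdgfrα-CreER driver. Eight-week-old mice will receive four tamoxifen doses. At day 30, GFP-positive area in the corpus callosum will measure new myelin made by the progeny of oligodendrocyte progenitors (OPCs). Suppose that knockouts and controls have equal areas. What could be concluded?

Model answer: Half of a two-part labeling system has been exchanged, while the signal is assumed to keep its meaning. Yet which cells light up depends jointly on where the recombinase acts and on where the reporter can respond. If unintended cells contribute, a bulk measurement counts them too.

Here unrelated GFP would be scored as new myelin and could swamp a real deficit, making the kinase seem dispensable. Although specific with Rosa26-YFP, the Kang driver can give widespread, seemingly nonspecific labeling with Tau-mGFP at days 7 and 30, even with a single dose. This rests on little evidence, and the suggested source, neurons expressing tau, is untested. Equal areas would therefore establish nothing about the kinase.

The group should trace with Rivers Pdgfrα-CreERT2, after a pilot showing resolvable cells. Because some OPCs are themselves labeled, they should stain for PDGFRα, check that the labeled fraction of OPCs matches between genotypes, and score progenitors, premyelinating cells and cells with internodes separately.

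Rivers recombines only about half of OPCs, so a negative result would still need confirmation with Kang, omitting Tau-mGFP. They should supply EdU in drinking water at 0.2 mg/mL from day 7 for about 24 days, verify that nearly all OPCs incorporate it, and compare densities of EdU-positive, CC1-positive cells.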